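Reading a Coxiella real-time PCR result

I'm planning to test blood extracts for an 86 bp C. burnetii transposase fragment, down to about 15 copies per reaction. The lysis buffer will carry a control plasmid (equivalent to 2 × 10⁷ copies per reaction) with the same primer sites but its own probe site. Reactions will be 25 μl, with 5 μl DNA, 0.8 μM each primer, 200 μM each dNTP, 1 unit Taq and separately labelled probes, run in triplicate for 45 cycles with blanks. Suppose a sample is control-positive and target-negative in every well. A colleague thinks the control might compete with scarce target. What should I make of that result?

Your target probe gives a signal only once roughly 10¹⁰ or more target amplicons have accumulated. Separate labels distinguish the products, but both still draw on the same primers and polymerase.

At 15 target copies, the control starts over a millionfold ahead, or about 20 cycles. Each primer supplies about 1.2 × 10¹³ molecules, which 2 × 10⁷ control copies would exhaust in roughly 19 doublings, with the plateau probably arriving sooner. The target would then have reached at most about 10⁷ copies, far below detection. Running to 45 cycles cannot rescue it. Losing even 90% of the plasmid during extraction would not close that gap, and such an abundant control can also stay positive despite partial inhibition.

Your colleague is right, and the result is uninformative about low-level infection. A sample with no Coxiella would look the same as one with 15 copies, and probably one with thousands. Reduce the control to roughly 50 to 100 copies per reaction, confirm that 15 target copies spiked into blood extract remain detectable alongside it, and re-extract the samples. Diluting the existing extracts will not help, because it preserves the ratio.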